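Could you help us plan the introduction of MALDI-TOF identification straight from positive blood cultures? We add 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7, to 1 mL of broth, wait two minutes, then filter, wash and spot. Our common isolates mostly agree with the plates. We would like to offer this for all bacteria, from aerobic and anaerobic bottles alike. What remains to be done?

Your priority is to establish which species tolerate that buffer. Common isolates dominate overall agreement and can mask total failure of a rarer one. Expect to miss *Cutibacterium acnes*, and *Neisseria meningitidis* much of the time. The proposed explanation is lysis followed by loss through the membrane. As *C. acnes* is thick-walled, you cannot clear organisms by wall type. Not every laboratory sees the same pattern, so test it on your bench.

1. List the species you need to detect, and seed each into bottles containing blood under appropriate containment. Use *Escherichia coli* as your positive control.
2. Identify each directly and from colonies, recording agreement by species.
3. Where only colonies identify, filter equal blood-free portions after buffer or saline treatment. Compare spectra, and divide the microscopic count retained after buffer by the saline count.
4. If only buffer treatment fails, validate milder lysis or detergent-free differential centrifugation. Longer exposure and harsher extraction will not bring cells back.
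5. Continue subculturing untreated broth from every bottle, anaerobically for *C. acnes*.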